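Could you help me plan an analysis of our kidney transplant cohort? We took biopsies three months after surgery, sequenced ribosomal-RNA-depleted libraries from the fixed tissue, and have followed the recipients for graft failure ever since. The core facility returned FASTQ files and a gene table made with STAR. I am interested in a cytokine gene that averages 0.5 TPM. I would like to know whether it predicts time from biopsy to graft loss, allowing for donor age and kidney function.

At 0.5 TPM, the rules for assigning reads may separate your recipients as much as their biology does. A hazard ratio from the core's table alone would conceal that dependence.

1. Record STAR as primary before opening the outcomes. Then quantify the FASTQ files separately, for example with Salmon.
2. Keep biopsies present in both tables, and convert each table to log2(TPM + 1).
3. For your gene, calculate Spearman and Pearson correlations and the share of recipients on the same side of both medians. Chance gives about half.
4. Convert each version to z = (x − mean)/SD within those recipients.
5. Fit graft loss against z, donor age and kidney function in two otherwise identical Cox models.
6. Present both hazard ratios per SD, with intervals, agreement statistics, and software and annotation versions.

Similar estimates are robust to the processing you tested. If the conclusions diverge, retain STAR and label the finding processing-sensitive. Evidence for this problem is limited and comes from tumors, so step 3 is how you learn whether it affects your biopsies.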